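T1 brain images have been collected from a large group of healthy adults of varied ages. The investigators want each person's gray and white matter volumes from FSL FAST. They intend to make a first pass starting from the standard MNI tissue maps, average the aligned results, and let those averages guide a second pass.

Each segmentation arises from anatomy plus error: estimate = truth + shared bias + noise. Averaging shrinks only the noise. MNI priors contribute shared bias even when they merely initialize FAST, so the first pass must use no priors. Warp those prior-free partial volume maps to age-band templates and average each tissue. Register the matching averages to each person, then resegment with `-A` (maps), `-a` (transform) and `-P`, so that they guide both initialization and final classification. Evidence is thin, particularly for older adults, so verify against held-out manual labels.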